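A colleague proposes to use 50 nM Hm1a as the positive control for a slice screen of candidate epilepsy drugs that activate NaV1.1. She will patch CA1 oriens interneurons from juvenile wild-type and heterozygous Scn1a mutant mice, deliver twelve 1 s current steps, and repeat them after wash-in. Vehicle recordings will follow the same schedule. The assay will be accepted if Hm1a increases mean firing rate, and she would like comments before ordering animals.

Change the acceptance measure to spike probability at a fixed synaptic stimulus, set initially to succeed about half the time. Hm1a raises this probability in oriens interneurons of both genotypes, and a rise to roughly 0.8 is a reasonable expectation. Step rates can barely change in responsive cells. Although steps can reveal Hm1a in fast-spiking Dravet interneurons, relying on them across her sample risks rejecting a working positive control.

The revised recording should run as follows.

1. Maintain −60 mV in current clamp, allowing up to ±50 pA and adding no synaptic blockers.
2. For each neuron, adjust Schaffer collateral shocks until a run of ten at 1 Hz triggers four to six spikes.
3. Find rheobase with 10 ms somatic pulses, and log the voltage where dV/dt first reaches 10 mV/ms.
4. Wash in 50 nM Hm1a and repeat both tests with the shock strength untouched. Expect threshold to fall a few millivolts.
5. Acquire the fiber volley and field EPSP from start to finish.
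6. Compare group changes with her vehicle recordings, since ten trials give an unreliable verdict on any one neuron.

Why would steps overlook an active drug? My best guess is that the lower threshold converts near misses into spikes and leaves steady firing much as it was. Would all the extra spikes originate in the patched cell? Perhaps not, given that Hm1a can enlarge the field EPSP, which is why the field recording belongs in the protocol.

Will her candidates behave like Hm1a? Some may, so before a large synaptic screen she should interleave steps, brief pulses and shocks in the same cells, setting the last two to 50% firing, and retain the simplest test that distinguishes candidate from vehicle.

She should order the animals once the positive control criterion has been rewritten around synaptic spike probability and brief-pulse threshold.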